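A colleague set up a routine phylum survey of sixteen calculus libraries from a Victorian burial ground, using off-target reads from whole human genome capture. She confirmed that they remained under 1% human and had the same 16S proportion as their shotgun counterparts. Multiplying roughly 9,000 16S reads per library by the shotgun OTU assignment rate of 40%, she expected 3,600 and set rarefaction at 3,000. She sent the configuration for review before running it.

Set the rarefaction depth after counting assigned reads, and expect about 9,000 × 0.4 × 0.5 = 1,800. Capture can remove half the assignment rate while passing both of her checks, even if human fragments get longer. A cutoff of 3,000 could therefore discard most libraries. The 0.5 is a lightly tested starting value, so she should calculate the captured-to-shotgun ratio from several identically analyzed pairs. Phylum proportions generally stay close despite the smaller yield, which she can confirm by rarefying those pairs to a common depth.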